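A "lipid-binding" mutant can lose its localisation because it has lost a protein partner. The standard R42A/R93A double mutant of the TKS5 PX domain removes two separable functions. With the purified domain on lipid strips, and full-length TKS5 in human cancer cells overexpressing MT1-MMP, expect this pattern:

| Mutant | Lipid-strip binding | MT1-MMP association | Endosomal recruitment |
|---|---|---|---|
| R42A | Lost | Retained | Slightly reduced |
| R93A | Largely retained | Lost | Lost |
| R42A/R93A | Lost | Lost | Lost |

Used alone, the double mutant would lead you to blame lipids for the whole loss and miss the partner.

**Why it happens**

Endosomal recruitment requires association with the cytosolic tail of MT1-MMP, and R93A breaks that association. Whether the contact is direct is unknown. The endosomal lipid PI3P also contributes, and depleting it reduces recruitment.

**What to do**

1. Treat mutant labels as hypotheses. Compare wild type, each single mutant and the combined mutant for lipid binding and localisation. For TKS5, use R42A to probe lipid binding and R93A to probe MT1-MMP association.
2. Test each mutant for co-immunoprecipitation with candidate partners, as both full-length protein and isolated domain. Look for mutants that lose one activity and keep the other.
3. Measure intensity in segmented compartments at comparable expression of protein and partner. Scoring cells as punctate or diffuse can miss small losses.
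4. Deplete the lipid acutely and follow wild-type protein against a vehicle control. For endosomal PI3P, the VPS34 inhibitor SAR405 works at 6 µM for 15 minutes. TKS5 at invadopodia depends on a different lipid, PI(3,4)P2, so it persists and serves as an internal control.
5. Test the partner's tail deletion in cells lacking the endogenous partner. Endogenous MT1-MMP makes a complete tail requirement look slight.

**Limits**

Lipid strips are qualitative, so don't count on an equally clean separation on bilayers. Endosomal TKS5 is barely visible without MT1-MMP overexpression, and the lipid's share of recruitment at endogenous levels isn't established. Mutating the corresponding TKS4 residues, R43 and R94, gives the same localisation pattern. Whether this pattern holds at invadopodia or for other lipid-binding domains is open, so check whichever you study.

**The decision**

If a mutant binds lipid but fails to localise, don't attribute the loss to lipids, and look for a partner. Conclude that both inputs contribute when single mutants, lipid depletion and partner disruption agree. With only a combined mutant, report that recruitment needs an intact domain and that the lipid contribution is unresolved.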